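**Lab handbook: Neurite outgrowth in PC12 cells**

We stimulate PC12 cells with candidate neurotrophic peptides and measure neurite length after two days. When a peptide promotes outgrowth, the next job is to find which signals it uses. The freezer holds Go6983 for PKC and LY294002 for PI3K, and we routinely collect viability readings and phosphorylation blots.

1. List overlapping off-targets at your doses. Both stock drugs reportedly affect L-type calcium channels, so one action could falsely implicate two kinases. Repeats, viability and blots cannot reveal this.
2. Above all, pair each drug with an unrelated inhibitor, which is less likely to share its off-targets. For LY294002, use wortmannin at up to 1 µM.
3. Verify inhibition throughout. Wortmannin decays, so replenish it and check phospho-Akt. If Akt phosphorylation stays suppressed while neurites grow, an LY294002 block was probably off-target.
4. Test nifedipine and diltiazem separately, because agreement between drug classes supports channel involvement.
5. Titrate everything with and without peptide. Needing much more drug to stop outgrowth than to inhibit the kinase suggests another target.
6. Apply activators alone, including those of the receptor's canonical pathway, to test sufficiency. PMA misses atypical PKCs.
7. Score gene induction separately, since it may follow another branch.
8. Assign targets only when independent perturbations agree. High-dose channel blockers also mislead, so check with channel knockdown and measure calcium entry under the kinase inhibitors.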